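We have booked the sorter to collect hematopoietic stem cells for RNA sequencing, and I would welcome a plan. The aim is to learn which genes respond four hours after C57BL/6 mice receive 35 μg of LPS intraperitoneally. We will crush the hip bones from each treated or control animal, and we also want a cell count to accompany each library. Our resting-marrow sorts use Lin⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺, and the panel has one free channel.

The usual choice would be to keep your CD201 sort, especially as Sca-1 has a reputation for rising in inflammation. Its flaw is that CD201 transcript and protein both fall steeply in the first four hours of an LPS response. You would send responding stem cells to waste, sequence an unrepresentative remainder and mistake the poor yield for depletion. No later analysis can recover those cells.

Put Sca-1 in the free channel and proceed as follows.

1. Reserve a known fraction of each animal's hip marrow for a stained counting tube with beads.
2. Draw identical gates for both arms, passing from viable single cells to Lin⁻, then c-Kit⁺ Sca-1⁺, then CD48⁻ CD150⁺.
3. Sort that entire population, whatever its CD201 signal. This decision matters most for your libraries.
4. In the counting tube, divide stem cell events by bead events and multiply by beads added. Divide by the marrow fraction used, and by the number of bones pooled, to obtain cells per bone.
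5. Use a fluorescence-minus-one tube to define CD201 positivity. Attach its frequency, intensity and positive and negative counts to each library's record. Expect the balance to tip toward negative cells with little change in their sum.
6. Compare Sca-1 and c-Kit histograms between arms. Should both the staining and the total move, count with and without the Sca-1 requirement to investigate progenitor carryover before interpreting expression differences.

Lacking CD201 does not make a cell a contaminant. In unchallenged mice, the negative subset engrafts less well and leans myeloid, but it can regenerate both subsets. Only transplantation would establish the function of your sorted cells.

Evidence that this gate stays stable is sparse and confined to your present conditions. Run a pilot time course before changing the dose, strain, timing or stimulus, particularly to one that induces interferon.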